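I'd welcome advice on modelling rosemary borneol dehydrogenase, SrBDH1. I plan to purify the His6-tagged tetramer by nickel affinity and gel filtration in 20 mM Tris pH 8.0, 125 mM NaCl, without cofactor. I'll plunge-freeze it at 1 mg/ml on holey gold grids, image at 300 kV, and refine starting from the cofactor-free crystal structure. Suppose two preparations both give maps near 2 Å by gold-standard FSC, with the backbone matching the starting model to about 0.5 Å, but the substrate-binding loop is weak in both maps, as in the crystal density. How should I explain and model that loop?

Describe the loop as flexible or partly disordered in the cofactor-free enzyme, and model only what the density supports. Build inward from each end while the backbone is traceable, let the B-factors rise, and leave the remainder as a stated gap.

A loop that occupies many positions averages to weak density, even when the core reaches 2 Å. Such mobility is common in short-chain dehydrogenases, whose substrate-binding loops often become ordered when cofactor and substrate bind. Seeing the same weakness in two preparations and in the crystal argues against a bad batch, or an effect peculiar to freezing or lattice packing. Nor would the starting model explain it, because a low-pass-filtered reference does not dictate local detail at this resolution.

Inspect unsharpened and locally filtered maps before choosing where to stop building, and show the local resolution. Symmetry expansion with focused classification may recover discrete conformations, but a gap is a sound result if it does not. You can propose closure on ligand binding as a hypothesis for a future bound structure.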